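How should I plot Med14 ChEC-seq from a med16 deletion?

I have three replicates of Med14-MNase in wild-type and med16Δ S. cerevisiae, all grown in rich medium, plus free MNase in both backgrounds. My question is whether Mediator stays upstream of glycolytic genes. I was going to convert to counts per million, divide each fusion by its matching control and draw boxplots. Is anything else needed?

Before dividing, overlay your two depth-scaled free-MNase tracks, and compare free-MNase and fusion levels across genotypes by western blot. The deletion can affect the promoter driving your control, as well as the chromatin it cuts. If control signal alone doubles, fully retained Mediator looks half gone.

If blots or tracks differ, take the denominator from the same library. Transcription end sites are open, should lack Mediator, and received the same digestion as the promoters.

For each gene, sum the 500 bp upstream of the transcription start, respecting strand (U), and the 500 bp centered on the end site (T). Use counts per million and average concordant replicates. Plot E = log2(U/T) for your glycolytic set, and compare genotypes with a Wilcoxon rank-sum test.

Give free MNase its own boxes, without subtracting it or dividing by it. They should be low, alike and clearly below the wild-type fusion. If they move as much as Med14 does, you cannot claim altered binding. This approach has limited validation, and none for single genes, so confirm key findings by ChIP.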